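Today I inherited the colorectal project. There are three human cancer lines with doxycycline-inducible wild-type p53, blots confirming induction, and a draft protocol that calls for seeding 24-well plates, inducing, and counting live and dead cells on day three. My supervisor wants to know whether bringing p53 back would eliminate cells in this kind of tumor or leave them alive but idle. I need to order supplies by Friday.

Plates alone could mislead me. Mouse lung tumor cells can respond to p53 with arrest on plastic, yet also die in Matrigel and in tumors. That's one model, and findings vary between labs, so I must test ours.

I'll order Matrigel and make embedded colonies my main readout, with monolayers for comparison. Each format needs vehicle wells and doxycycline-treated parental cells. I'll count dead / (live + dead) in intact gels, since extraction may lose dead cells, and stain for cleaved caspase-3. Both must rise, beyond colony cores, before I call it apoptosis.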